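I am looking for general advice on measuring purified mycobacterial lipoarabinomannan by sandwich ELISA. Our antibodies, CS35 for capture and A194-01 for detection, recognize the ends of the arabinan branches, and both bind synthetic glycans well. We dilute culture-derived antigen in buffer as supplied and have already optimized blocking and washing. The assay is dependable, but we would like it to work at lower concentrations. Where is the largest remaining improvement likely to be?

It is probably in the antigen. Good binding to bare synthetic glycans does not tell you how many sites are available on natural LAM, where a substantial fraction of branch ends have succinate attached within the binding motif. Gentle alkaline hydrolysis clears such esters and leaves the glycan backbone whole. Plan on reaching the plateau with up to about an order of magnitude less antigen.

Make two portions. Combine the first with its own volume of 0.5 N NaOH and warm it to 37 °C. Begin with two hours, but also try 30 and 60 minutes, and settle on the quickest that delivers the entire improvement. Add equimolar acid, then desalt. The second portion follows the same route, except that its acid and base are mixed beforehand. Assay the carbohydrate recovered from each and set them to the same concentration.

Compare them on wells coated with capture antibody at 10 µg/mL and blocked in 1% BSA. Halve the concentration serially in PBS from around 12.5 ng/mL, taking hydrolyzed LAM three or four wells further, and expand the series if either end of a curve is missing. Allow 90 minutes at room temperature before detecting with 250 ng/mL biotinylated antibody and streptavidin-HRP.

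Your improvement is EC50(native) / EC50(treated). Calculate the detection limit on its own, using the average blank plus three standard deviations. If the ratio is near one, examine recovery first, then use proton NMR, if quantities allow, to see whether succinate persists at 2.4–2.6 ppm.

Keep the comparison in sandwich format. Hydrolysis also removes the anchor's lipids, so direct coating can make a successful treatment look destructive. Removing mannose caps enzymatically is a poor substitute, as it leaves the esters behind.

Unmasking remains an inference, and breaking up aggregates may help too. The benefit is unproven for other pairs, serum or urine, and lipid- or ester-dependent reagents need native antigen.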